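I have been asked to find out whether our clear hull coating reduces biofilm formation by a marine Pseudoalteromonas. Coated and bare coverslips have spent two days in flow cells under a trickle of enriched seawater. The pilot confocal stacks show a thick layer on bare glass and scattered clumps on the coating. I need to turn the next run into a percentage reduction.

Those clumps might just be lying there. A trickle leaves settled cells behind, and counting them would undersell the coating. Before imaging, I will flush every channel identically with the same medium at growth temperature. As no standard rate exists, I will increase the flow through spare uncoated channels until drifting stops and biomass plateaus without tearing. Viewing the same fields before and afterwards will show what leaves. Then I will restore the trickle, add SYTO 9 and propidium iodide, and count clumps as biofilm only if they stayed and appear alive.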